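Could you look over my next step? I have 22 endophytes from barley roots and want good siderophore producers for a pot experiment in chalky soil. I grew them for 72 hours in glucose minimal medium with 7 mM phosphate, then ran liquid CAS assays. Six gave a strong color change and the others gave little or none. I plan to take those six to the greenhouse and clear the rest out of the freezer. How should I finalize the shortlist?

That shortlist could label your best endophyte a nonproducer. Some bacteria look negative on glucose yet produce abundantly on succinate, and others do the reverse. Keep all 22 until they have had both.

Wash precultures three times in saline. Inoculate M9 without added iron, using 20 mM glucose and succinate in separate flasks, plus a 5 mM benzoate set if possible. Your reduced phosphate may also be costing half the yield or more. Try about 70 mM alongside it for several strains, note biomass and final pH, and adopt it if titers rise.

Sample on days 3, 5 and 9. Dilute full-phosphate supernatants and blanks at least fivefold with water, checking that diluted medium reads like water with CAS. Return to low phosphate if faint signals vanish. From stable 630 nm readings, calculate (blank − sample)/blank, convert against desferrioxamine B in equally diluted medium, and multiply by the dilution.

Shortlist on each strain's best titer, treating near values as ties. Give poor growers, and liquid negatives with CAS agar halos, another medium.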